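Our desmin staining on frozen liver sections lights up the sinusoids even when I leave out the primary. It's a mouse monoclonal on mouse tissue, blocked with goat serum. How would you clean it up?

Your anti-mouse secondary is almost certainly binding endogenous IgG in the sinusoids, which goat serum won't block. The cleanest fix is a rabbit anti-desmin with an anti-rabbit secondary cross-adsorbed against mouse.

To keep your monoclonal, try this:

1. After the serum block, apply unconjugated goat anti-mouse IgG Fab fragments at about 0.1 mg/ml for an hour, or use a mouse-on-mouse kit.
2. Wash well, then stain with an isotype-specific secondary. If background persists, label the primary directly.
3. Perfuse future livers with PBS to remove blood.

Run a section without either antibody too. Any remaining signal means autofluorescence (move to far red) or, with HRP, endogenous peroxidase or biotin (quench and use polymer detection). Get the no-primary control blank before trusting anything, since real stellate staining also follows the sinusoids.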